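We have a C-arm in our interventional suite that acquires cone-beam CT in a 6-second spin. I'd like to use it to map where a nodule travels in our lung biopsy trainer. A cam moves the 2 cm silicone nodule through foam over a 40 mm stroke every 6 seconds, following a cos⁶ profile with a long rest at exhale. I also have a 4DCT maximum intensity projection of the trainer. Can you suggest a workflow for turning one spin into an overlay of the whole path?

Build the overlay from your 4DCT, because one spin will probably show little beyond the resting nodule. A C-arm also needs views from many directions, and the quick inhale excursion supplies very few.

First, halve the stroke to get A = 2 cm. With diameter d = 2 cm, the nodule measures πd³/6 = 4.2 cc, and its path adds πd²A/2, totaling 16.8 cc. Your maximum intensity projection should come close.

Second, anticipate about 5 cc from the spin. Such a target typically keeps its full envelope up to 10 mm amplitude, then falls sharply to around 1.2 times its own volume at 15 mm and beyond.

Third, establish where your unit changes over, since those limits are not validated for C-arms. Try cams with strokes from 20 to 30 mm, going shorter if needed. Check that a −600 HU threshold reproduces the parked nodule, as C-arm gray values may be poorly calibrated, and edit streaks in one lung window.

Finally, register on the trainer's housing. A solid blob covering only the exhale end confirms that the spin has missed the path.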